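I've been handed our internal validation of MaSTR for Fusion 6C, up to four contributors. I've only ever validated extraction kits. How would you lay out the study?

I'd build it around the SWGDAM probabilistic genotyping validation guidelines and ANSI/ASB Standard 018, with acceptance criteria agreed beforehand. Unlike an extraction study, you're testing whether LRs behave sensibly and finding where they stop being reliable.

1. Fix your casework conditions first, including cycle number, injection, analytical thresholds, GeneMarker HID settings, allele frequencies and theta. Later changes mean rework. Of MaSTR's two LRs, report the Overall LR, confirming the definitions in your version. Despite its "sub-sub-source" label, it addresses whether someone contributed at all, by averaging whole-profile LRs over contributor positions.
2. Build the protocol data set from single-source profiles spanning trace to high template and varied genotypes. Confirm the required numbers with SoftGenetics, and keep these separate from your test samples.
3. Check a few single-source LRs by hand, then run dilutions from 1 ng to about 8 pg.
4. Make mixtures such as 1:1, 3:1, 10:1 and 20:1; 1:1:1, 3:2:1 and 10:5:1; and 1:1:1:1, 4:3:2:1 and 10:5:2:1. Two donor sets with high and low allele sharing, at 1 ng, 250 pg and 100 pg in duplicate, give 120 amplifications.
5. Compare each with its true donors and around 1,000 simulated non-contributors. Plot log LR against each donor's template. Both groups should approach an LR of 1 as information runs out.
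6. Repeat about ten analyses five times each, checking convergence. A spread within about one log unit is a common benchmark.
7. Challenge it with one contributor too many and too few, conditioning, relatives, degradation, inhibition and drop-in. Include non-contributors here too. Overassignment can give them false support in the Simple LR, which doesn't track position across loci, while their Overall LRs should stay around or below 1. Record both to check this with your kit.
8. Finish with blind mock casework, then write the SOP, reporting limits and competency tests, naming "Overall LR" in your templates.

Pilot about ten mixtures before making the rest, because four-person run times may set your schedule. Quantify donor stocks in replicate and check the achieved ratios from peak heights.

If bench time is tight, reuse known mixtures from your Fusion 6C validation, provided the conditions match. If the deadline is the problem, sign off up to three contributors first and add four as a second phase.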